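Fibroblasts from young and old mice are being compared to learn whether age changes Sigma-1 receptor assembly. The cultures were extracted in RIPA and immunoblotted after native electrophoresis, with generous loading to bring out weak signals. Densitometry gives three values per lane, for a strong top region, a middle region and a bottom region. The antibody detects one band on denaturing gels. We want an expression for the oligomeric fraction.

A lane's signal is the sum of antibody bound to receptor and antibody bound to anything else. Denaturing gels say little about the second term, since native proteins expose different epitopes. With abundant RIPA lysate, that term can dominate the top region.

Call the three intensities T, O and P, from top to bottom. The obvious estimate is (T+O)/(T+O+P). If T is background, however, the receptor fraction is f = O/(O+P). Writing b = T/(O+P) turns the obvious estimate into (f+b)/(1+b).

It follows that the estimate is too high and that, for constant b, any age difference shrinks by a factor of 1+b. When background matches specific signal, half the difference is lost.

We should therefore use O/(O+P) and test its premises. In knockout fibroblasts, T should remain while O and P disappear. Reducing the load to about 25 µg should diminish T, though that alone proves nothing. Treating intact cells with antagonist should convert P into O. These checks matter because the pattern may not transfer between cell types. Even then, f describes only extracted receptor.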